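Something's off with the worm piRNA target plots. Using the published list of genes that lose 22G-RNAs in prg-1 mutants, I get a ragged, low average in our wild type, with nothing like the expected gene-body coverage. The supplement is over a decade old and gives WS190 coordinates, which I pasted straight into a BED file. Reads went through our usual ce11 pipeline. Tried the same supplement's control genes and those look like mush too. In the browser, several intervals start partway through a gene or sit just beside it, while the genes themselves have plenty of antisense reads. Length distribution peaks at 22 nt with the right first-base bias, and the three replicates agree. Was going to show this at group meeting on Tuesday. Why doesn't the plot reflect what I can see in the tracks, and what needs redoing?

You are almost certainly plotting WS190 coordinates against reads aligned to a different assembly. WS190 corresponds to UCSC ce6, whereas ce11 is WBcel235, and sequence corrections between them shifted positions by varying amounts along each chromosome. Your intervals therefore catch parts of genes or neighbouring DNA, which explains both the browser offsets and the mushy controls. The libraries sound fine, so only the BED files and anything calculated from them need redoing.

The best fix is to discard the old coordinates and use the gene identifiers. Convert the names to WBGene IDs with WormBase's Gene Name Sanitizer or SimpleMine, then take coordinates and strands from the ce11 annotation your pipeline uses. This also picks up revised gene models. Do the same for the controls, and record any genes that have been merged, split or retired.

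If the supplement gives only coordinates, use UCSC liftOver with the ce6 to ce11 chain and inspect the unmapped output. You will need UCSC chromosome names, such as chrI, for that step, and should subtract one from the starts if the table is 1-based. Afterwards, make sure the names match your coverage files.

Before replotting, load the old and new BED files together and check five or six genes on different chromosomes, including the ones you noticed were off. The new intervals should sit on the genes and their antisense reads. Use six-column BED with strand, so that minus-strand genes are flipped and antisense reads are selected correctly for each gene.

Then plot 21 to 23 nt antisense reads starting with G over scaled gene bodies. If the average is still ragged, the likely reasons are introns, which lack 22G-RNAs, and a few very abundant targets. Using spliced transcripts and scaling each gene to its own total will deal with those.

This should take an afternoon. For Tuesday, put a per-gene heatmap beneath the average, so people can see how widely the pattern holds.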